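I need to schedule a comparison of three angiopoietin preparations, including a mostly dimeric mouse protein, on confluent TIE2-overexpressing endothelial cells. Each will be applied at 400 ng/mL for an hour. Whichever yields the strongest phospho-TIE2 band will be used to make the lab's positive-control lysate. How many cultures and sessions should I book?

I'll be pooling receptor from all over the cell, which can hide a response limited to one site. The mouse protein might activate only junctional TIE2 and look blank, probably through dilution by unphosphorylated receptor. If I had to say whether it was an agonist, I would need microscope time.

But I'm choosing a lysate for blots, so the pooled signal is exactly the property I want. A ligand whose effect disappears in an extract makes a poor standard, whatever it does at junctions.

I'll book three independent runs of four dishes, covering vehicle and the three preparations, with one blot per run. I'll load equal protein and choose the preparation with the strongest reproducible band.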